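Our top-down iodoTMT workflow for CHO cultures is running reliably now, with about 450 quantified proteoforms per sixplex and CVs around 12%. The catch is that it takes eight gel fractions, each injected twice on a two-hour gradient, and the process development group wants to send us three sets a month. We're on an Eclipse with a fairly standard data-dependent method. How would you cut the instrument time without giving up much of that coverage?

I'd drop the duplicate injections and pool the eight fractions into four, taking gradient time from 32 hours to eight. First reanalyze existing data using single injections, checking coverage and CVs, and pool the neighbors that overlap most.

Recover depth by selecting one charge state per proteoform, excluding it for about a peak width, and scheduling an inclusion list from your 450, with ordinary data-dependent scans filling spare time. Preserve your MS2 fill times, since they support those CVs. Intact proteoforms release reporters poorly at sequencing energies, so if most cysteine-containing identifications have missing channels, try pairing 25% CID for identification with 80% HCD for reporters. You'll identify fewer but may quantify more.

If you have FAIMS, two or three voltages per run may allow even fewer fractions. If pooling hurts, run all eight once on 75 minute gradients, totaling ten hours.

Validate on a previously measured sixplex, aiming for 400 proteoforms, CVs under 15% and unchanged fold changes, because pooling can compress ratios through coisolation.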